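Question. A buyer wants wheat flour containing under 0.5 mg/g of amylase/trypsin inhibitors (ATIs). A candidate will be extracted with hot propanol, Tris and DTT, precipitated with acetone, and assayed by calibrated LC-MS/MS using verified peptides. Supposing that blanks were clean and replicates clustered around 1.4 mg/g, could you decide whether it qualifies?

Model answer. The assay sees only a retained fraction, and target left elsewhere goes uncounted. Similarly, a fragment shed from a membrane complex is missed when only the main band of a centrifuged sample is analysed.

The propanol workflow can indeed give less ATI than mild bicarbonate extraction, especially 0.19, 0.53 and WASI, despite good protein yield. Findings differ among laboratories, so an apparent pass would need checking with both methods.

However, losses can only lower the reading, and this one would already be nearly three times the limit. Recovering more would strengthen the same verdict. Reject the flour without further extraction, and report that it contains at least about 1.4 mg/g.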